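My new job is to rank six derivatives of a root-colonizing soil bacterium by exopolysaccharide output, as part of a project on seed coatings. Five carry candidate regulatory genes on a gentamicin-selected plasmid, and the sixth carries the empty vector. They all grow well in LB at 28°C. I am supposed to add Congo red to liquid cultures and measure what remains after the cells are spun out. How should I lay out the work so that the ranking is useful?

My instinct would be to keep selection on throughout, but gentamicin precipitates Congo red in LB. The solid dye sediments with the bacteria, so a pale supernatant would not tell me how much polysaccharide a strain makes. The evidence is bench experience with Pseudomonas aeruginosa assays, not a controlled comparison. My organism differs, but the broth, drug and dye are the same, so I will assume the problem carries over.

1. I will maintain the six strains at their usual gentamicin concentration.

2. I will prepare Lennox LB with 40 µg/mL Congo red, any inducer the plasmids need, and no gentamicin. The whole ranking depends on this step.

3. I will inoculate replicate tubes at matched density. I also need bacteria-free dye medium and a wild-type culture without dye, both free of the antibiotic.

4. I will incubate everything without shaking. The P. aeruginosa protocol uses 3 days at 37°C, so I will start with 3 days at my organism's 28°C.

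5. I will homogenize each culture by vortexing and pipetting, then plate dilutions with and without gentamicin. The ratio of the counts gives the fraction of cells that kept the marker.

6. I will centrifuge at 14,000 g for 5 minutes and read the OD490 of each supernatant.

7. I will subtract the dye-free culture's reading from each sample, subtract the result from the bacteria-free medium's reading, and express that difference as a percentage of the bacteria-free reading.

A candidate that matches the empty vector after losing much of its plasmid has not had a fair test, and my first attempt at fixing that would be a shorter incubation. I will make up the antibiotic-free dye broth today and rank the strains that retain their plasmids by percent binding in that medium.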